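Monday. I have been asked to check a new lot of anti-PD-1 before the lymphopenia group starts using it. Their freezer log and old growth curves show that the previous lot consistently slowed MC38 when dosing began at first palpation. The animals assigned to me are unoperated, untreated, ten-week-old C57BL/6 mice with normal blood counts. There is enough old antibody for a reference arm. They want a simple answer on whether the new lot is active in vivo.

Is such an easy tumor a problem? It would be if I were measuring the cost of T-cell loss. A just-palpable MC38 tumor can respond even in a severely depleted mouse, making unequal hosts look alike. For that question I would try antibody alone in both hosts across starting sizes, including 100–200 mm³. If the advanced tumors failed to respond in controls, I would pilot chemoradiotherapy beforehand, which on limited evidence can expose the difference.

But all my mice have intact immune systems, and I am only asking whether an antibody works. There is no host deficit to conceal. A dependable, responsive tumor suits this job, so I will run the routine check.

I will implant 100,000 MC38 cells subcutaneously per mouse, from the group's usual stock, choosing animal numbers from the variability in their old curves. At first palpation, I will randomize to new lot, old lot or isotype. Each arm will get three intraperitoneal doses of 10 mg/kg, three days apart, from coded tubes.

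I will record length and width three times a week, convert them with length × width²/2, and remove animals at the approved humane endpoint. Then I will fit log volume in a mixed model with a random effect for mouse. The treatment × time contrast between new lot and isotype answers the question, and I will report its confidence interval.

Other laboratories get mixed results with MC38, so I need to check our own reference arm. If neither lot works, I will investigate the assay. If only the old lot works, I will hold the new one back. If the new lot clearly slows growth, I will record it as active, without claiming equal potency from a single dose level.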